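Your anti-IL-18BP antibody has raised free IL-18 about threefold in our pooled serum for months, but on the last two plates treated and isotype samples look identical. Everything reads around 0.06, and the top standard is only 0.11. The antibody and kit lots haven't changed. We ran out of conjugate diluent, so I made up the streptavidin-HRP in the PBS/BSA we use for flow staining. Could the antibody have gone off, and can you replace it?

The likeliest culprit is sodium azide in your flow buffer, which inhibits HRP. I wouldn't replace the antibody on this evidence. Your top standard has collapsed too, and that doesn't depend on the anti-IL-18BP, so these plates can't tell you whether it worked.

Check the buffer label or recipe, then rerun with fresh streptavidin-HRP in the proper diluent. If that hasn't arrived, filtered, azide-free PBS with 1% ELISA-grade BSA is usually a good substitute. Discard any conjugate already diluted in flow buffer.

Before using more serum, dilute the conjugate to working strength in each buffer and add a few microliters of each to 100 µl of TMB. The azide-free one should turn blue quickly. If neither does, try fresh TMB, then a new vial of conjugate. Diluting the azide into substrate can mask its effect, so the firmer test is two strips of standards, one with each diluent. If both strips stay flat despite active conjugate, reconstitute a fresh standard and check the detection antibody step.

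Once the curve is back, repeat treated versus isotype on a fresh serum aliquot, keeping your usual dilution and incubation times because both can shift free IL-18. Only if the threefold rise is still missing would I try a new vial of antibody.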